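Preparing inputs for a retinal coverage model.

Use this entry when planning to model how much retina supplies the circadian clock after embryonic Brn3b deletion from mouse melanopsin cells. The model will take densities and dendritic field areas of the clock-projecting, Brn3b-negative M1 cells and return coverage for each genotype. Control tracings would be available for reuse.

Tracings from this population are filed as "negative" because the cells survive Brn3b-driven ablation. Their arbors nevertheless shrink in the knockout, so reusing control tracings would overestimate coverage.

1. Label and count clock-projecting cells in both genotypes, because the model needs that specific population.
2. Trace knockout arbors as well as controls, because unchanged counts conceal smaller cells.
3. Match retinal positions, because arbor size varies with location.
4. Multiply each mouse's cell density by its own mean field area, and use those coverage values for its genotype.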